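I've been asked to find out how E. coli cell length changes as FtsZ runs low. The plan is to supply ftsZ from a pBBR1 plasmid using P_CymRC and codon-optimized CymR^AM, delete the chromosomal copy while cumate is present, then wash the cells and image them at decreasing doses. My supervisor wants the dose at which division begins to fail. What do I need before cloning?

Depletion can only go as low as the uninduced circuit allows. With this repressor, S110G and A171V raise that floor and squeeze the useful dose range. If cells kept dividing after washout, I might be watching plasmid leak and concluding that they hardly need FtsZ.

So I'll restore Ser110 and Ala171 first, leaving P_CymRC and the codon optimization as they are. That beats both the evolved and canonical circuits for tightness and gives me more room to step expression down.

I'll try 2.5 to 200 µM cumate to find a dose that supports normal division, then wash and split the cells across lower doses and ethanol alone, with solvent volumes matched. I'll follow length and FtsZ abundance over time.

The revertant still expresses a little, so even a blank blot won't let me call the cells FtsZ-free. Since length is a physiological readout, I'll also image wild-type cells carrying the empty circuit or a circuit-free backbone, each with and without cumate. I'll read the division threshold from the reverted strain against those controls.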